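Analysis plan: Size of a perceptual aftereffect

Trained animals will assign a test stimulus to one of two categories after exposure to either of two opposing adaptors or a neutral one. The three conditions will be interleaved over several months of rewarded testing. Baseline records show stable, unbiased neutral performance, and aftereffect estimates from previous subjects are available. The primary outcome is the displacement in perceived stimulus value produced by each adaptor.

Estimation will run during acquisition and control reinforcement. Reinforcing physical accuracy would train animals to offset the aftereffect. Reinforcing ambiguous tests randomly, always or never would also erode it, because the remaining mistakes are asymmetric and compensation stays profitable.

**Model.** We will jointly fit Pr(category A) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with test value x, cumulative normal Φ, lapse rate λ, noise S_c, common decision bias D and perceptual displacement P_c (zero for neutral). Priors will be Gaussian for P_c, based on earlier data and allowing for daily variation, zero-centered Gaussian for D, and gamma for S_c.

**Reinforcement.** Boundaries will start at the prior means. Once all conditions have occurred, they will track each P_c's posterior mean trial by trial, excluding D. Category A will be rewarded above the boundary and B below.

**Validation.** Because empirical support is sparse, we will verify recovery of known displacements in simulated learners and test for shrinkage across sessions. Stability alone will not establish accuracy, since previously learned compensation would be attributed to perception.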